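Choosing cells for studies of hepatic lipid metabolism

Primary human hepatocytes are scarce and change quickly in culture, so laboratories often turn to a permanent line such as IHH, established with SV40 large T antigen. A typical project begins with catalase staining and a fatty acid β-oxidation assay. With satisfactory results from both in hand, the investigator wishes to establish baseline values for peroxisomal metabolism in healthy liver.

These reassuring results arise because catalase enters peroxisomes by the PTS1 targeting route, and β-oxidation persists without the second route, PTS2. IHH lacks the PTS2 receptor, PEX7, leaving phytanic acid α-oxidation and plasmalogens markedly deficient. Evidence covers one stock, so presume the defect and test yours by co-staining catalase and thiolase. Diffuse thiolase beside punctate catalase reveals it. Take import and α-oxidation baselines from HepG2 or control skin fibroblasts. Take plasmalogen baselines from the fibroblasts, accepting HepG2, which can be very low, only after measuring it against them.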